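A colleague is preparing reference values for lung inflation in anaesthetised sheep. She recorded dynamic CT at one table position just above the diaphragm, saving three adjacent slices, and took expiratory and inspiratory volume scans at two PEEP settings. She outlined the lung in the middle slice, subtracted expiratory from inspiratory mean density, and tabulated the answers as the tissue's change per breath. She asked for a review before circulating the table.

A stationary CT plane holds different tissue at the two ends of a breath, because inspiration moves lung caudally. The effect on your table depends on what lies a few millimetres cranial to the plane. In pigs, lung at this level becomes denser towards the hila by about 3 HU/mm. The incoming tissue thus conceals some of the fall, perhaps 5–15 HU, and plain subtraction is conservative. Results vary between laboratories even for pigs, so you must measure the gradient in your sheep before assuming its size or sign.

1. Use all three slices, provided they were acquired simultaneously during ventilation. A breath hold permits extra recruitment and could change the slope.
2. Mask large vessels and bronchi by one rule throughout, since even small remnants shift the mean.
3. Regress inspiratory mean density against slice position. Call the slope g, counting a cranial increase as positive. This step matters most, because it sets the direction of the error.
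4. Deformably register each expiratory volume to its inspiratory partner, inspect the match, and extract the slice's mean caudal displacement d. Do this at both PEEP settings, and examine ventral, middle and dorsal bands separately because movement is uneven.
5. Calculate tissue change = observed change − g × d. For illustration, an observed −60 HU with g = 2 HU/mm and d = 5 mm becomes −70 HU.
6. In the volume scans, compare the change in tracked tissue with that in the fixed plane. Tracked minus fixed should be near −g × d. The correction has not been directly validated, so keep this check.

Until then, head the column "fixed-plane change". If g proves positive, add that the falls are probably underestimates. Do not present either version as a whole-lung value, which is a separate question.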